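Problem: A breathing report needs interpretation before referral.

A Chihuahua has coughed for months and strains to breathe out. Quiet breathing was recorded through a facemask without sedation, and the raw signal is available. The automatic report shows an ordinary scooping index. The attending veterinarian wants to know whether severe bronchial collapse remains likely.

Reanalyze the signal on flow-time and volume-time plots. Severe collapse can cause rapid early emptying followed by a slow tail that fills most of expiration. Scooping indices overlook this tail because it contributes so little volume.

Preparation: Choose five to ten consistent breaths and verify the zero-flow baseline. Let each expiration run until sustained inspiration begins, so that a noisy zero crossing cannot shorten it.

Flow check: Find where flow sinks below 25% of its expiratory peak. Divide the time remaining by the full expiratory time, Te. Flag a median above 0.14.

Volume check: Integrate the volume yet to be exhaled over expiratory time, divide by tidal volume × Te, and multiply by 100. Flag a median of 31% or less.

If the checks conflict or are borderline, inspect individual breaths. Make sure any tail recurs and does not reflect a loose mask or a resting pause.

Both thresholds are preliminary and should be tested locally against blinded bronchoscopy. Their ability to distinguish other causes of cough is unknown, and passing both does not rule out collapse.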